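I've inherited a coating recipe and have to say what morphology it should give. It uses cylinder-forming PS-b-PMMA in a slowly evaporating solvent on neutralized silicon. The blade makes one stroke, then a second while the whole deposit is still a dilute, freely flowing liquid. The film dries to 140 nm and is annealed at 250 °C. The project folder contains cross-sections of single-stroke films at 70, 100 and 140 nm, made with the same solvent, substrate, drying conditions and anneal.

A dry block copolymer coat can remain largely intact when another is bladed over it. When that happens, the layers seem to develop domains before their boundary heals, and the resulting orientation can persist through long heating. For such a sample, I would start from the behavior of each thin layer and ask how the two connect.

Our second stroke, however, passes through dilute liquid. No solid layer has formed, so there is nothing to bury. The blade just redistributes one solution, which then dries once. I have no reason to picture two 70 nm layers or to schedule short anneals in search of their boundary.

I'll therefore use total dry thickness in the normal way. The 140 nm cross-section is my reference, since its substrate, solvent, drying and heating all match. I'll report its morphology as the prediction, measure thickness at several positions to make sure the film is even, and image one finished piece as I would for any recipe that is new to me.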